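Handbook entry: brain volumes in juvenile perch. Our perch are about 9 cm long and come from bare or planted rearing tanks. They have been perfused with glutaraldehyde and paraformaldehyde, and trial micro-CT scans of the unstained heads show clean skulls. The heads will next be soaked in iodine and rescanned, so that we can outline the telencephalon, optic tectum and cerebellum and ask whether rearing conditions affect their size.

1. Take any baseline scan first, so that later images have an intact reference.

2. **Remove both lenses before the head touches iodine.** Lenses take up enough stain to filter the softer X-rays out of the beam. This beam hardening casts streaks and a dark band between the eyes, where brain can read falsely low. Unstained scans give no warning, and calibration cannot repair such a local error.

3. To do this, keep the head moist, nick the limbus where cornea meets sclera, and cut the suspensory ligament and accommodatory muscle. Lift each lens out without tugging. Leave the eye cups seated to protect the optic nerves and brain.

4. Keep the braincase shut, because stain enters through the skin, nostrils, mouth and cut neck.

5. Stir each head at room temperature in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v). Replace it daily to maintain the supply, and allow four days initially.

6. Scan a pilot head, air and water at every change with fixed settings. Convert grey values g using HU = 1000 × (g − g_water)/(g_water − g_air), so that days are comparable.

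7. Register the scans to the baseline and inspect the orbits for streaks. The lens effect rests on limited observation, and its size is unmeasured.

8. Draw profiles across the olfactory bulbs, telencephalon, cerebellum and medulla, avoiding ventricles. Stop when the slowest region has steep edges, strong contrast with the cavity and an interquartile range past its peak. A central dip suggests understaining, although myelination also affects profiles. Waiting longer risks overstaining the front.

9. Report regional shrinkage as 100 × (initial width − final width)/initial width, since unbuffered stain can reduce widths by roughly a sixth.

If the eyes must stay whole, keep the lenses and treat nearby grey values cautiously.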